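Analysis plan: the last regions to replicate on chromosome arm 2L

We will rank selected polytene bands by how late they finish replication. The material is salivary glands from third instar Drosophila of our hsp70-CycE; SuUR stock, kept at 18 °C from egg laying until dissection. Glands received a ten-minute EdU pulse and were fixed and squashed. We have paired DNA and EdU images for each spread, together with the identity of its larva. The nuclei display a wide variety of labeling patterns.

Read the patterns as successive stages of natural S phase, and rank the bands in the conventional way. Mixed patterns would signal a technical problem if the transgene had been induced at 37 °C to obtain a synchronous start. That treatment disperses entry, probably through variable recovery from a transcription block, and 35 °C is then the better pulse. These larvae stayed at 18 °C throughout. They experienced no shock, and variety is expected from unsynchronized endocycles. Unshocked glands are also the appropriate material for late replication.

We will select well-spread nuclei whose label is confined to compact bands and the chromocenter. Two observers will independently record each chosen band as labeled, unlabeled or unreadable. Nuclei will be ordered by their number of labeled sites, with fewer sites indicating a later stage. Bands that retain label in the most sparsely labeled nuclei will be ranked as finishing last.

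Uncertainty will be estimated by resampling whole larvae. Because SuUR affects late replication, the ranking will be reported as applying to this genetic background.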